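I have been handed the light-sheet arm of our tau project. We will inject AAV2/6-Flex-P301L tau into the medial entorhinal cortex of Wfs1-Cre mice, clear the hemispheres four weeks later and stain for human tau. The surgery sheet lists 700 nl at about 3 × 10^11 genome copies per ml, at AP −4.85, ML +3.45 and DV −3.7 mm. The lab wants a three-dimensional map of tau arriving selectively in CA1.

Before booking the microscope, I need to change that depth. Wfs1-positive layer II neurons are known for projecting to CA1, so it is tempting to trust the driver. But at DV −3.7 I should expect dentate gyrus tau with weaker CA1 labeling. For CA1-selective spread I want DV −3.3, keeping AP and ML as written.

The evidence for this shift is limited and defines no sharp boundary, so I will pilot both depths with a Cre-dependent reporter. After co-staining for Wfs1 and reelin, I will look at whether the axons end in CA1 stratum lacunosum or the dentate molecular layer.

My imaging volume must also include the dentate and the injection site, since a stack cropped to CA1 would make redirected spread look like poor spread. I will map each injection's center and ventral extent with the hippocampus masked, and keep dorsal and ventral placements separate. Then I will subtract dentate from CA1 density of tau-positive somata, expecting a positive value for dorsal placements and, less confidently, a negative one for ventral placements.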